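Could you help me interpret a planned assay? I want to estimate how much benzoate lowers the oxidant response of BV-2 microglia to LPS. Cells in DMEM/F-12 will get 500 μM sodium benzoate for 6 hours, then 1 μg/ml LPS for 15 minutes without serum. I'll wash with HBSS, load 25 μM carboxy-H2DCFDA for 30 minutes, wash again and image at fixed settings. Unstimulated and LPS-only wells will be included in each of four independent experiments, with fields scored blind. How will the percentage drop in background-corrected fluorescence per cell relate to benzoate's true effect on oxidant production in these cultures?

I first ask whether any small sodium carboxylate would do the same thing. Adding 0.5 mM sodium benzoate raises sodium by about 0.3% and osmolarity by about 1 mOsm in roughly 300. With a pKa near 4.2, only about 0.3 μM is uncharged acid at pH 7.4, so sustained acidification sufficient to dim the dye is unlikely. The medium also normally contains a comparable concentration of pyruvate. A generic salt effect is far too small to explain a substantial drop.

Could benzoate instead intercept oxidants before the probe does? It reacts quickly with hydroxyl radicals, at a rough rate of a few million per second at this concentration, but cellular constituents consume them hundreds of times faster or more. It reacts poorly with superoxide and peroxide, and much of it will leave during washing, so that competition should be negligible.

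Next I compare timing and supply. The probe arrives after LPS, so it records oxidation roughly 15 to 45 minutes after stimulation begins and misses anything confined to the first quarter hour. However, signalling triggered by this high dose should outlast a wash, and your LPS-only wells will show directly whether it does. Half a millilitre of probe contains about 12 nmol, a large reservoir for a monolayer, and normally only a small fraction becomes oxidised. Exhaustion is unlikely, although exposures should be brief and below detector saturation.

I would expect the percentage drop to be a reasonable, approximate measure of the reduction in probe-oxidising activity during that window. For inhibition of the LPS response specifically, calculate 100 × (LPS − benzoate plus LPS)/(LPS − unstimulated), because subtracting image background leaves basal oxidation in the signal. For example, values of 100 unstimulated, 300 with LPS and 200 with benzoate mean 50% inhibition of the response, although total fluorescence falls by only 33%.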